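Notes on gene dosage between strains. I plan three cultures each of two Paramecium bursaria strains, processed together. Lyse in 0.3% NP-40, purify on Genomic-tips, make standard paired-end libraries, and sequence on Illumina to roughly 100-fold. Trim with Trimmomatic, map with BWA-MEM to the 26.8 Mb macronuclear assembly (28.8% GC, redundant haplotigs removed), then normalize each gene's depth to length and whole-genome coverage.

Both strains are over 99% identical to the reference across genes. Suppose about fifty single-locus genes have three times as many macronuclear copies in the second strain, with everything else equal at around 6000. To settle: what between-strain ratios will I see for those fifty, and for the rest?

Let's follow one of the fifty genes from the living cell to the read count. It starts in a macronucleus at roughly 6,000 copies in the first strain and 18,000 in the second. When NP-40 arrives, the cell membrane gives way within minutes and replication stops, so the cell has no time to adjust its dosage. Our gene then waits through digestion, binds the column and is eluted. Some copies are lost or broken, but the same fraction should go in both strains, and the library needs only short fragments anyway.

Next it meets PCR, the flow cell and the aligner, and here we might worry that an AT-rich gene is read less efficiently than its neighbours. That can distort comparisons between genes, but we are comparing each gene with its nearly identical self. If it is recovered at 70% efficiency in both strains, that factor cancels. At under 1% divergence, a 150-base read typically carries a mismatch or two at most, which BWA-MEM handles easily. To erase or invent our signal, we would need a threefold strain-specific bias at that gene, which is implausible for libraries processed together.

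Finally, our gene is divided by whole-genome coverage. Algal and bacterial DNA may take up some reads, but these will scarcely map, so we use mapped macronuclear coverage. Do the extra copies inflate that denominator? At roughly 1.5 kb each, fifty genes span 75 kb, or 0.3% of the assembly. Tripling them adds about 0.6%, or perhaps a few percent if flanking DNA comes along.

So we should see second-to-first strain ratios close to 3 for the fifty, about 2.98 on that estimate, and close to 1 for the rest, about 0.99. At 100-fold coverage, counting noise is roughly 5% per gene in a single pair of libraries, so the two groups will separate cleanly.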